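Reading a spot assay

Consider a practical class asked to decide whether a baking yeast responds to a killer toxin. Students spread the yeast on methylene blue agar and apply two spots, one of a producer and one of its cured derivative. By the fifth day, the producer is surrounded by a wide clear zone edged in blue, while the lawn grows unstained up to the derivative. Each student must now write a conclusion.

The ordinary reading is correct: this yeast responds. Extra work is needed before declaring a lawn negative, because cells that are neither inhibited nor killed may still elongate and form a late white halo. This lawn already shows a positive result, so there is no negative to question.

Measure the zone from the spot's edge, record clearing as inhibition and blue staining as death, and note that the cured derivative caused neither. Report the yeast as sensitive under these conditions, with morphology not assessed. Further incubation and microscopy are unnecessary for that conclusion.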